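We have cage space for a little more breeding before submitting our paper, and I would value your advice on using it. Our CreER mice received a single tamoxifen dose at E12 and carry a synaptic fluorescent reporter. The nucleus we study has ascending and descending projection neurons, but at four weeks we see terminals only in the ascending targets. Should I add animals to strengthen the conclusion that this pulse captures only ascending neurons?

First prove that this reporter can display descending terminals, using an induction time or driver known to tag those neurons abundantly. If they stay dark, your negative result is uninformative. A reporter can miss a recombined cell type in every mouse, so adding identical animals cannot settle this.

Use the remaining cages to repeat E12 with a reporter at another locus, matching driver and dose. Descending axons traceable to labeled source cells would overturn exclusivity. Claim selectivity if reporters capable of showing those axons agree that they are absent.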